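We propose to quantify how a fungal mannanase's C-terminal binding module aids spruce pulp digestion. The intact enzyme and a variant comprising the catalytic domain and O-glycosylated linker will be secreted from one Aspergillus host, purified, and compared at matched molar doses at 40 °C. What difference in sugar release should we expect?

Review: Unequal molecular masses would be the usual objection, but molar dosing answers it. My concern is that an appendage is only partly removed, and a half-altered part can do more harm than a fully altered one. Mutating some of a protein's phosphorylation sites can trap it in a complex, while mutating them all lets it go, probably by loosening its grip.

Expect less sugar from your variant if the module helps, but some of that gap could come from the dangling linker and be wrongly credited to the module. In a xylanase, a leftover glycosylated linker can push biomass performance below that of the catalytic domain alone. Reports conflict, so for mannanase this is only a suspicion.

Settle it by also making a linker-free variant, cut a few residues past the final catalytic helix to protect stability. Check melting temperatures, titrate all three on pulp, and report both truncations' equal-yield doses relative to the intact enzyme's.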